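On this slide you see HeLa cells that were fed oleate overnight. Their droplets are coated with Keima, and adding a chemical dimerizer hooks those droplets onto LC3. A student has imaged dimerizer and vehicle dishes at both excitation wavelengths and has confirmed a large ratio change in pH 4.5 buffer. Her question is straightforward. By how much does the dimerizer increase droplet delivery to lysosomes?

You might tell her to count the acidic droplets. But think about what she is doing to the lysosome. Stuffing it with fat can make it less acidic, so her detector may work worst in the treated dish. And her buffer test? She supplied the acid herself.

She needs to see location without relying on pH. Have her label LAMP1 and neutral lipid in separate colours and find the droplets that are completely surrounded. Now draw one line, at the 99th percentile of ratios in neutralized cells. In each dish, call the fraction above that line s for surrounded droplets, b for free ones, and p overall. The fraction inside is (p − b)/(s − b). If s sinks toward b, she should just count surrounded droplets.

Next, has anything left? Increased surface LAMP1 and triglyceride in serum-free medium after about six hours would suggest exocytosis, meaning that her pictures understate total delivery.

We know this mainly from artificial tethers and uncalibrated dyes. Her own s values will tell her whether the correction matters.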